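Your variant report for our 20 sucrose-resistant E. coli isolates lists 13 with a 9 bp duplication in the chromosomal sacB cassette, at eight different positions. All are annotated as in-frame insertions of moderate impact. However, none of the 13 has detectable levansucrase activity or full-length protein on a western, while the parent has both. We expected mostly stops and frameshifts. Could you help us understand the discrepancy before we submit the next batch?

Those 13 are most likely insertion sequence (IS) insertions that were miscalled in the report. IS1 and IS10 typically duplicate 9 bp of target DNA, and a short-read caller can report just that duplication while missing the element between the copies. This would explain the identical length at eight positions and the missing protein. IS insertions are a common route to sucrose resistance, so treat the in-frame, moderate-impact annotations as unreliable.

The quickest check is PCR across the site in a few isolates alongside the parent, with enough extension time for an extra 2 kb. IS1 adds about 0.8 kb and IS10 about 1.3 kb, while a true 9 bp duplication will look essentially parental. Sanger sequence from both ends to identify the element. If a product really contains only nine extra bases, a destabilised, degraded protein becomes the likely explanation.

The existing reads should also settle it. Look for soft-clipped reads matching IS ends, or run breseq or ISMapper, using a reference that includes your cassette and has both elements annotated. Even breseq may list only "(9 bp)" going from one copy to two, so a call with no element named doesn't rule one out. Recheck the other seven isolates too.

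For the next batch, include mobile element calling and prescreen by PCR across sacB and its promoter. Pick isolates from independent cultures, since those sharing a position could be siblings rather than hotspot hits.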